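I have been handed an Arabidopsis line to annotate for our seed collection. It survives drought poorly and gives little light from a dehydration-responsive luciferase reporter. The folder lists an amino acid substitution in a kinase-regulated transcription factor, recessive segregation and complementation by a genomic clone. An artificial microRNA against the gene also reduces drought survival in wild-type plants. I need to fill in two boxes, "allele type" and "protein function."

I should put the microRNA into the mutant and leave both boxes open for now. I need wild type treated alongside it, empty-vector lines for each, and proof that the transcript falls. If luminescence returns, the altered protein has been keeping it off. I will score survival separately, expecting recovery only toward a knockout's level.

The folder tempts me to write "loss of function" and "activator." Yet a factor that normally flips from repressor to activator could be stuck before the flip. Good copies might outcompete it, explaining the segregation and complementation. Silenced plants would wilt anyway for lack of induction.

For protein function, I want two independent knockouts, with several native targets measured against wild type in watered and dehydrated plants. Lost induction would establish a positive role. Testing for default repression means asking whether a knockout raises low basal expression in a kinase null.

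The precedent I know is just one worm gene. If effective silencing reverts nothing and my line is never worse than the knockouts, I will enter loss of function.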